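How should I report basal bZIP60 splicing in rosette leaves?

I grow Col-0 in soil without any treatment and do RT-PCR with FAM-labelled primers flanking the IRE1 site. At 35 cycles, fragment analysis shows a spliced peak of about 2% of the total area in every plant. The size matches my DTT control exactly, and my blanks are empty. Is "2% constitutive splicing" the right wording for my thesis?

Best answer: Hold off until you have put genomic DNA through the same assay. It cannot contain spliced bZIP60, yet it can give a small, repeatable peak of exactly that size. The likely culprit is the double hairpin at the splice site. Empty blanks can't reveal this, because the artifact needs unspliced template.

Set up several genomic reactions with about as much unspliced target as your leaf cDNA. Use one master mix, one program and one capillary run, then subtract their spliced-position signal from yours. Add IRE1 double mutant cDNA if you have it, since that also checks the RT step.

At 35 cycles, I would question the denominator too. Dilute your template and see whether both peaks fall proportionally. If the main one is saturated whenever the minor one is visible, drop the percentage. Make a standard curve from in vitro transcribed spliced RNA, handled like your samples, and state background-subtracted copies per microgram.

Claim splicing only above the genomic mean plus three standard deviations. Your entire 2% may vanish, which would mean it is undetectable here, although lower activity could still exist.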